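Anyone screening freezing additives would expect a steady light-scattering signal after thawing to mean a protected protein. However, aggregates form before the recording starts, and arresting their growth takes much less additive than preventing them. Only measuring the soluble protein shows how little has been saved.

Parasitologists face a similar gap when juvenile liver flukes stop moving in a drug. Paralysed flukes can keep intact membranes and active enzymes for days, so death needs its own test. Both shortcuts accept a lesser result as proof of a greater one.

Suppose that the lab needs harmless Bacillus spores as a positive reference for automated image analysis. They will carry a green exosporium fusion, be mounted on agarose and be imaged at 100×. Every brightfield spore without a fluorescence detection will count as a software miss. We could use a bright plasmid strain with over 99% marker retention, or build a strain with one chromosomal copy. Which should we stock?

The retention figure is our steady signal or still fluke. It vouches for the marker, while a reference spore must also have received mature, firmly attached protein. We would overrate the reference and penalise the software for correctly finding nothing.

Stock the integrant. Plasmid fusions can leave many spores dark even above 99% retention. Uneven copy number may be responsible, but this is unproven, so the fraction cannot be calculated. Chromosomal fusions are dimmer but generally label over 90%.

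1. Integrate one copy at the amylase locus, preserving the native promoter and ribosome binding site.
2. Set the exposure and positive threshold using the integrant alongside untagged spores.
3. Select a few hundred spores in brightfield and score their fluorescence by hand.
4. Record the labelled fraction p and its standard error, sqrt(p(1 − p)/n), for n spores in each independent batch.
5. Count software misses only among spores confirmed as fluorescent.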